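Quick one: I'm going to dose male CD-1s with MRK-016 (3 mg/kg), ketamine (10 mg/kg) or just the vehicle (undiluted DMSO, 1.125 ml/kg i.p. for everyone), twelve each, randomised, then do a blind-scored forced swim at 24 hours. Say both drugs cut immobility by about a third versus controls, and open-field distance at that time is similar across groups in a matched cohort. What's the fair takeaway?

Let's start with what every mouse receives. Neat DMSO at 1.125 ml/kg is about 1.2 g/kg, or 34 µL in a 30 g animal. That can irritate the peritoneum and briefly depress activity, so could it distort the swim? It is well below acutely lethal doses, we are testing a day later, and all three groups get the same amount. To create our result, it would need a lasting interaction with both drugs large enough to remove a third of the immobility. A small shared baseline shift is plausible, but that interaction is unlikely.

Next we ask whether the treated mice simply move more, since stimulants also reduce immobility. Ketamine can increase locomotion acutely, but both compounds are cleared quickly in mice. Stimulation strong enough to explain this effect should also show in the open field, and our matched cohort covers similar distances at the same time point.

So we can fairly conclude that a single dose of MRK-016 at 3 mg/kg or ketamine at 10 mg/kg produces an antidepressant-like reduction in forced swim immobility at 24 hours in male CD-1 mice, relative to vehicle, without evidence of general hyperactivity. The timing fits an effect that outlasts drug exposure. The two effects are of similar size at these doses, though that alone doesn't establish a shared mechanism or clinical efficacy.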